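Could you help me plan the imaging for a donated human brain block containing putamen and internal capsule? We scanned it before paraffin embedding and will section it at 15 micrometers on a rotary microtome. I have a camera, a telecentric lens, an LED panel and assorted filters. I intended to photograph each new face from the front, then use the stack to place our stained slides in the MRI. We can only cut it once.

Reserve a session for lighting before you start the series. From the front, you would see putamen that the knife has not yet reached, because paraffin transmits light.

1. Mount the block with its long axis horizontal. Put the panel, evenly diffused, to one side and the camera to the other, at Brewster's angle. This is the arctangent of the refractive index, roughly 57° from perpendicular. Turn a polarizer to pass the s-polarized reflection.

2. Trim until both putamen and capsule are exposed. Expect a disappointing picture with strong knife tracks and little anatomy.

3. Now make the adjustment that counts most. Elevate the panel a few degrees and angle it down at the face, keeping the camera and polarizer still. Save pictures at several elevations.

4. Pick the one that best separates the structures without revealing submerged tissue. Do not chase a stripe-free image, since that brings the depth problem back. I cannot give you an exact elevation, as experience is limited and qualitative.

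5. Tighten everything and identify the capsule by position. It may have switched from darker to brighter than gray matter, or the reverse. Check again whenever the panel moves.

6. Image a grid at the cutting plane and fit an affine transform to restore proportions. Collect the series, correcting frame shifts only along the microtome's stroke.

7. Try two cleanups, each with median filtering: normalize every column to nearby columns, or suppress the stripe frequencies while protecting the Fourier center. Use whichever looks cleaner.

8. Reslice the stack sideways. Structures trailing through depth suggest show-through. Compare borders with your slides too, allowing that they may look softer than on MRI.

9. Warp the MRI to the stack in 3D with modality-independent neighborhood descriptors, then register each slide to its photograph in 2D. Examine small structures individually, as they tend to align less well.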